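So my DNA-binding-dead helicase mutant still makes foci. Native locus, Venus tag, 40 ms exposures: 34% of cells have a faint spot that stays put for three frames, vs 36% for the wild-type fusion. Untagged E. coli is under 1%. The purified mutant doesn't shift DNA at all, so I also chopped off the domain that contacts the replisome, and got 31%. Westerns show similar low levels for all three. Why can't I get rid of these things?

My best bet is that most of these spots come from Venus itself. At low expression, even unfused Venus can give apparently immobile, fork-like spots in roughly a third of cells. Untagged cells only control for autofluorescence and noise. This background isn't seen in every lab, so measure yours: delete the helicase coding sequence from the fusion, leaving Venus under the same promoter and translation signals, and score it identically on several days. Only a reproducible excess over that strain suggests binding, even for the wild type.

Meanwhile, reanalyse your movies, plotting spot lifetime and brightness. Then try 500 ms exposures at lower power, which should blur mobile molecules while bound ones stay sharp. If the wild type pulls away from the mutants and free Venus, your three-frame criterion was too loose. If it doesn't, binding may be below your detection limit, which you can calibrate with tagged subunits of known stoichiometry, such as DnaX and HolA.

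If the mutants exceed free Venus, suspect tag-driven clustering, since ordinary Venus dimerizes weakly and an oligomeric partner amplifies that. Multistep bleaching and polar positions would point this way. Switch to mVenus (A206K) or HaloTag.

Another possibility is recruitment through another partner, such as SSB, or mixed oligomers if a wild-type copy is present. Image against a DnaN marker, and repeat after replication run-out with rifampicin and cephalexin. Fork-dependent spots should disappear.

Check that the wild-type fusion complements, too. If it's nonfunctional, you may have been comparing three dead proteins, and moving the tag to the other terminus is the next step.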